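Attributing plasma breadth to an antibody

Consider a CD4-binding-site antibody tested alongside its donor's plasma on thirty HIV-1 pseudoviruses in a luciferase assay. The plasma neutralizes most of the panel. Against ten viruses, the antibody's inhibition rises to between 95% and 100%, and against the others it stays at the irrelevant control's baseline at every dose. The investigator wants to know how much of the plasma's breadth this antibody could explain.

A neutralization curve has an IC50 only if it reaches 50% inhibition. When an antibody can block just a fraction of each virus population, its curves may flatten below that level, and real recognition is recorded as resistance. Several plateaus near or below half would call for scoring the panel at absolute IC20, checked against control antibodies.

In this example, every responding virus is almost completely inhibited, and the remainder show no response. There is no partial activity for a lower cutoff to recover, so IC50 is the appropriate measure.

Read each IC50 from its fitted curve and call a virus sensitive if that value lies within the tested range. Tabulate these calls against plasma positivity, using a preset criterion such as ID50 above 100. Calculate Spearman's correlation between IC50 and ID50, giving resistant viruses the same least potent rank. Agreement produces a negative coefficient.

The antibody covers one third of the panel, and the additional plasma coverage requires other antibodies. Testing plasma against epitope mutants can help establish whether those target the same site.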